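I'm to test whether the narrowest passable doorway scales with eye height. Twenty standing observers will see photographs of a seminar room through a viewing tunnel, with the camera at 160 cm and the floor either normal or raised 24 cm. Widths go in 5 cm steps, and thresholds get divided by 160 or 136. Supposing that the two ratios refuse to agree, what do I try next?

The top of my ratio comes from a person, but the bottom comes from a tape measure. Whenever a physical setting substitutes for an experience, any gap between the two gets charged to the theory. If people register only part of a manipulation, even a perfectly proportional response looks feeble.

My 136 assumes that observers put their eye level at the vanishing point and leave it there. In pictured rooms it can sit well away from that point, and it can follow the floor upward, cancelling a quarter to a half of the rise. Nobody knows why. My 24 cm might therefore act like 12 to 18. The raised-floor ratio would come out high, and I could reject scaling wrongly. More observers would only make that error more precise.

So next I measure the denominator. After the passability trials, I'll show each scene again, with posture and viewing geometry unchanged and the doorway fixed at 90 cm. Each person moves a thin horizontal line to their perceived eye level eight times per scene, starting half from the top and half from the bottom. I take h from that scene's doorway base to the mean setting, multiply by simulated doorway distance and divide by screen distance. Then I'll divide each threshold by its own subjective height, and report that ratio beside the geometric one, with confidence intervals.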